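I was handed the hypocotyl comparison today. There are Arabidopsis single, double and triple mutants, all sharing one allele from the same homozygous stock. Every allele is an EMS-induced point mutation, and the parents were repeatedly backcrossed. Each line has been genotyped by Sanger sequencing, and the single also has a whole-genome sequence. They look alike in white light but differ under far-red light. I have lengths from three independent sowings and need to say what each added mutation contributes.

Does it matter that only one line has a genome sequence? It would if the shared allele were a T-DNA insertion. Integration can come with large neighbouring rearrangements, and a stock that looks homozygous by PCR can pass different versions to different descendants. I would then want long reads and flanking depth for each line.

These alleles are single-base changes from EMS, though. There is no integration site, and the relevant bases have already been read in every line. I have no particular reason to go looking for adjacent duplications. Background point mutations are the ordinary concern with EMS, and backcrossing has reduced those, although closely linked ones can remain.

I will go ahead with the usual analysis. I will plot the lengths, calculate a mean for each genotype in each sowing, and fit genotype with sowing as a block. Then I will compare double with single and triple with double, reporting differences with confidence intervals adjusted for the two comparisons. No additional sequencing is needed to start.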